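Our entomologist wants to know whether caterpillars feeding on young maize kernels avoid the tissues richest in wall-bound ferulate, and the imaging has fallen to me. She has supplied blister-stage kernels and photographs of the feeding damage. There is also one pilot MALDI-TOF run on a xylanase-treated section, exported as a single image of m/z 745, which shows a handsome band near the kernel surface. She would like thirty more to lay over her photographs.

Before making thirty of anything, I should open the raw file and draw 743. If it forms the same band at around ten times the intensity, my handsome image is mostly the M+2 isotope of an acetylated xylan fragment. The same goes for 875 and 877. Young wheat grain is acetylated enough to hide its ferulate this way. Whether maize is too is something I have to find out from these spectra.

If those peaks are there, I need to take the acetyls off while leaving ferulate attached, which rules out base. I will mix acetylxylan esterase into the GH11 xylanase spray, trying a CE6 enzyme first and testing it against a feruloylated standard. The dose goes up until the series of peaks 42 Da apart has collapsed.

Whatever stays at 745 and 877 after 743 and 875 disappear is what I will overlay, expressed relative to nonferuloylated signal. I will also keep a xylanase-only neighbor for each section, so she can see acetylation as a separate map.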